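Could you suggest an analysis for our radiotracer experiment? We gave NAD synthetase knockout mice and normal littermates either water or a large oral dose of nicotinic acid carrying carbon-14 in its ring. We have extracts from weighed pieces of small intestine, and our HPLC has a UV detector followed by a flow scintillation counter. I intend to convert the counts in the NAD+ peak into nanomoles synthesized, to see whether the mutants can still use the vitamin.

Base your answer on the UV detector, because the counter sees only NAD+ that retains the administered ring. Nicotinic acid can become nicotinic acid riboside (NAR), and BST1 can replace that riboside's radioactive base with the animal's own nicotinamide. The resulting nicotinamide riboside (NR) is nonradioactive and reaches NAD+ without the synthetase.

Calibrate the UV peak with NAD+ standards, check its purity and recovery, and express total NAD+ per gram. Divide the peak's disintegration rate by the dose's specific activity to obtain tracer-derived NAD+, also per gram. Subtract this from the total to obtain the unlabeled amount.

For all three quantities, calculate the dosed mean minus the water mean within each genotype, with confidence intervals. A higher total means the pool grew, even with counts at background. Normal littermates should gain mainly tracer-derived NAD+.

If the mutants gain unlabeled NAD+, look for increased radioactive NAR and nonradioactive NR, using mass spectrometry if necessary. Without those changes, slower NAD+ consumption remains an alternative. Evidence for BST1's role in animals is indirect, so test whether deleting it abolishes the gain before crediting it.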